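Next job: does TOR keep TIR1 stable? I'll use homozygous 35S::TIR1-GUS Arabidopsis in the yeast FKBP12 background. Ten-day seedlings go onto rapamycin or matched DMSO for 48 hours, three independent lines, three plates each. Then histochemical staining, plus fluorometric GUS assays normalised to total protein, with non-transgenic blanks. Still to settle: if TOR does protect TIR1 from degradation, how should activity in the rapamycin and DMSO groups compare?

I first need rapamycin to inhibit TOR. Wild-type Arabidopsis responds poorly, but yeast FKBP12 supplies the binding partner, so that should work. Next I wonder whether GUS, which is very stable alone, could hide TIR1 turnover. That would require much of the enzyme to survive as a free, active fragment. The proteasome generally consumes such fusions whole, so I expect activity to follow the fusion, and 48 hours gives ample time for its level to shift.

I also know that inhibiting TOR slows translation and growth. Normalising to total protein absorbs the difference in seedling size and some of the synthesis effect, though a short-lived protein could still fall faster than bulk protein. That would push in the same direction as degradation, so it affects how I attribute a drop without changing the prediction.

If TOR protects TIR1, I expect lower GUS activity per milligram of protein and weaker staining with rapamycin than with DMSO, compared within each of the three lines. That would be consistent with stabilisation. To establish degradation as the cause, I would then look for faster loss in a cycloheximide chase and for rescue by MG132.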